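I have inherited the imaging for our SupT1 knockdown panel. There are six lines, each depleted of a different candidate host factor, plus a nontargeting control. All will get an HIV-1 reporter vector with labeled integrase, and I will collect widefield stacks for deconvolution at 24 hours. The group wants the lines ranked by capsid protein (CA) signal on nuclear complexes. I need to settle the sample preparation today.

My ranking will mean little unless the antibody can reach CA. CPSF6 covers capsids in the nucleus, so with a standard stain I could be ranking accessibility and calling it uncoating. Good cytoplasmic staining would not reassure me, since those particles were never covered.

It is tempting just to compete CPSF6 off with PF74. That would do for HeLa-derived cells, as would methanol by itself, but SupT1 and primary CD4+ T cells need the two together. Few cell types have been characterized, so if we add macrophages I will have to validate them separately.

I will begin with a small run using no treatment, each single treatment and the pair. I want to see the integrase label survive methanol, CPSF6 leave after PF74, and extranuclear CA stay constant. Above all, nuclear CA has to brighten, because losing CPSF6 does not guarantee access.

My starting schedule is 15 µM PF74 or DMSO on live cells from hour 22 to hour 24 at 37°C. I will trim that to the shortest pulse that still works. The drug stays in while cells stick to coated glass. Then I fix with 4% formaldehyde for 15 minutes, wash, and give 10 minutes of ice-cold methanol before PBS, block and antibodies.

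I will draw three-dimensional masks from integrase so that unstained complexes count. Each spot's mean CA gets divided by the average for virions on the glass of the matching, identically stained DMSO sample. Envelope spots should be near 0.5. Nuclear values above 1 could simply be several capsids together, so I cannot call them more intact.

Labs disagree over whether PF74 wipes out nuclear spots, so I will compare counts per nucleus against DMSO in every line. It can also open capsids, uncover viral DNA and shift complexes from speckles. I will reserve drug-free samples for questions about integrity, DNA exposure, location or native CPSF6 binding.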